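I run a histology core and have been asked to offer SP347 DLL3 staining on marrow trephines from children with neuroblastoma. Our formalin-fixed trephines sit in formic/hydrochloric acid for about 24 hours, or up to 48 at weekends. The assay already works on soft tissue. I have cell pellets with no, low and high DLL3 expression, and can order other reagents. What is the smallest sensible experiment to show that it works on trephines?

Most people would decalcify the high expresser and approve the process if it still stained. That tests only for signal loss. Exposures like yours can also give negative cells a false membranous signal, so the negative pellet is your most important sample.

Fix replicates of all three pellets in neutral buffered formalin for 24 hours. Embed one set directly, and give the others 24 or 48 hours in your acid. Include formic acid/sodium formate at pH 2.2, which appears gentler on this stain. Evidence is sparse, and EDTA or shorter exposures would need testing too.

Stain fresh sections together. Have two readers note localisation and calculate H-score = (1 × % weak) + (2 × % moderate) + (3 × % strong). Location matters because false rims can offset lost cytoplasmic signal in the total.

Approve a process only when the negative stays blank, the low expresser is detectable, the granular cytoplasmic pattern persists and score changes fall within replicate and reader variation. Meanwhile, report membrane-only trephines from your current process as indeterminate and request undecalcified tumour.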